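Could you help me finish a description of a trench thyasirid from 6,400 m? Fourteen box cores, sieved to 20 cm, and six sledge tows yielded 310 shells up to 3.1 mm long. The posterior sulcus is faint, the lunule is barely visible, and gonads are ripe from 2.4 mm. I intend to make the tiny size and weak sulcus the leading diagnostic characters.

That diagnosis could define a growth stage and exclude the species' own largest adults. The sulcus and lunule can strengthen after maturity, while shallow or small samples may miss big individuals everywhere. Evidence for this is limited, so check your own case. Borrow material from deep-biting, mud-filled trawls in the trench, match larger shells by prodissoconch or DNA, and follow the sulcus through the size series. If no such hauls are available, report 3.1 mm as the largest seen and 2.4 mm as the smallest ripe, adding that larger, differently shaped animals may have escaped collection.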